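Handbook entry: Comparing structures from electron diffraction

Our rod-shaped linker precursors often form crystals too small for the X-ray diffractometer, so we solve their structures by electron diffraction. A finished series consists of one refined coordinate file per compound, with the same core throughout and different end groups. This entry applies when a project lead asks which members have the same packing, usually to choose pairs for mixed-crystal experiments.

Steps 2 and 4 matter most, because a favourable software summary can describe only part of a crystal.

1. Run XPac on corresponding core atoms, initially with default tolerances. It finds shared periodic arrangements, called constructs, and using the core lets you compare different compounds.

2. Inspect any 3-D construct for skipped molecules. Alternate molecules can repeat in three dimensions on their own, leaving half the crystal unmatched. Neither a solvent-free structure nor a low dissimilarity index, x, excludes this.

3. Run Crystal Packing Similarity in Mercury, allowing molecular differences and starting at tolerances of 20% on distances and 20° on angles. Compare at least 20 molecules, or 30 for very long rods if computing resources permit. A finite cluster exposes neighbours that XPac skipped.

4. View the overlay, and enlarge the cluster if it does not extend beyond a double layer. The default 15 molecules can all match within one double layer even when successive double layers stack differently. Examine borderline mismatches too, since the tolerances may not suit your compounds.

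5. Record the number matched beside the root-mean-square deviation (RMSD), because unmatched molecules do not contribute to it.

6. Compare the unit cells in a common setting. Investigate any doubled axis, which may reflect alternating molecules or layers.

7. Report a pair as isostructural only when the 3-D construct includes all molecules and the enlarged cluster matches completely. Give x, the matched count, RMSD, atoms and tolerances so that others can repeat the work. XPac alone supports only "a shared 3-D construct". If the tests disagree, describe the common subset or layer and how the rest differs.

8. Build groups from pairwise checks. A compound may share different layers with different partners, and similar end groups do not guarantee the same packing.

The cluster sizes are practical guidance, so let the view in step 4 decide whether yours is sufficient.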